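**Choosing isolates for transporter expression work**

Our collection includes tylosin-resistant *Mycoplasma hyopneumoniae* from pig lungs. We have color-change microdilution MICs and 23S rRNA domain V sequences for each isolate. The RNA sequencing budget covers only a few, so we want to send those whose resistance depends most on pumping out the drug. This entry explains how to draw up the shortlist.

1. Plan to repeat the MICs with and without 5 µg/mL reserpine, an efflux inhibitor. The customary 20 µg/mL itself inhibits this species. Slower acid production can then pass for restored susceptibility and put the wrong isolates on the shortlist.
2. Check each isolate first, because the supporting evidence comes from one laboratory lineage. Grow about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, matched solvent and no antibiotic. Keep the highest dose that turns with the control, going lower if 5 lags.
3. Confirm with daily colony counts for 96 hours, since color measures growth indirectly. Treated and untreated curves should overlap.
4. Run the paired MICs with reserpine-only and solvent-only wells, so that poor growth is visible.
5. Divide the MIC without reserpine by the MIC with it. Shortlist reproducible ratios of at least four. Review smaller shifts in position 2058 mutants (*E. coli* numbering), because target resistance can mask efflux.
6. Treat overexpressed transporters as candidates only. Reserpine affects several pump families, and expression is correlative evidence.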